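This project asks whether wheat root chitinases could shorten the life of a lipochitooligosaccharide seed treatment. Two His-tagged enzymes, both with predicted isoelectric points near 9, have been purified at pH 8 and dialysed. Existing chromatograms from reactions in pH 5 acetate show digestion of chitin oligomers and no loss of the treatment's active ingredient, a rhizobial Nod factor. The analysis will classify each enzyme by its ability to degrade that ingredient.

Such chromatograms arise either when the ingredient resists an enzyme or when preparation and assay conditions conceal cleavage. The chitin control can be positive in both cases, so classification will await a retest.

Both enzymes will be extracted cold and eluted at pH 7.5. Each eluate will immediately receive one volume of glycerol and sufficient 500 mM sodium acetate, pH 4.0, to reach neutrality. Strong dilution of fresh enzyme will replace dialysis. Reactions will contain 0.25 µg/mL enzyme, 60 µM ingredient, 0.5% DMSO and 10 µg/mL BSA in 25 mM potassium phosphate at pH 7.0, and will run for 12 hours at 37 °C. These changes will be applied jointly because their separate contributions are unknown.

A positive call will require butanol-extractable acylated fragments, resolved on C18, confirmed by mass spectrometry and absent from empty-vector controls.

The conditions rest on one enzyme and may not suit wheat. Remaining negatives will therefore be examined at pH 5, 6 and 7 and at higher doses with imidazole controls, then reported as undetected under the conditions tested.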